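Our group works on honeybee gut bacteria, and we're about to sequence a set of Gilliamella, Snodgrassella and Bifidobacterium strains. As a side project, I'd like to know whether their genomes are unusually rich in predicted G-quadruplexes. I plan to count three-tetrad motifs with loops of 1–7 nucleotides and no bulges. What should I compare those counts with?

Use two references: genomes shuffled contig by contig, and genomes shuffled within 1-kb windows, both retaining dinucleotide composition. In oral bacteria, the local comparison removes about four in five enrichment calls made with the broad one. That isn't established for bee symbionts, so test against both to find out.

Whenever either indicates an excess, list recurring motif sequences separately. A disappearing excess neither proves chance origin nor tells you whether diffuse G-rich DNA, repeats or clusters were responsible. Present the two results together, and state enrichment outright only where both support it.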